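Bare, roughened acrylic can pull many bacteria out of water, probably by adhesion. Coated with a light-activated disinfectant, it removes few in darkness, so using bare plastic as the blank understates the coating's killing. Any blank that produces the sought outcome by itself can disguise a success.

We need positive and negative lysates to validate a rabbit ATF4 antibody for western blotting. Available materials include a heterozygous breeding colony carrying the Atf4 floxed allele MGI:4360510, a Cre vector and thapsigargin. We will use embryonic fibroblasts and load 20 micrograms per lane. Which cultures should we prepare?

The convenient pair, floxed cells with and without Cre, has an engineered reference. If that reference has already lost the signal, treatment has nothing to remove. Like the acrylic, this allele acts unaided: its cassette disrupts the first splice donor, reportedly making it null without Cre. Fibroblasts are probably affected too, so two blank lanes could condemn a good antibody.

1. Sequence the insertion junctions.
2. Prepare wild-type and homozygous littermate cultures, giving Cre to half of the homozygous cells.
3. Induce all with thapsigargin, confirming stress with an ATF4-independent marker.
4. Use wild type as the positive and Cre-treated homozygotes as the negative. Expect Cre-free homozygotes to be blank too; troubleshoot the blot if induced wild type is blank.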